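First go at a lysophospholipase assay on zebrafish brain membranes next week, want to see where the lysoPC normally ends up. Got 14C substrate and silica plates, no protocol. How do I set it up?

I'd run a short time course, extract the lipids and count every labelled zone after TLC. First check where the 14C sits. I'm assuming the acyl chain, so hydrolysis gives labelled fatty acid and acylation gives PC. With a choline label, the hydrolysis product is glycerophosphocholine, which you count in the aqueous phase.

Homogenise pooled brains in cold 250 mM sucrose, 50 mM Tris-HCl, 1 mM EDTA, pH 7.4. Spin at 1,000 g for 10 minutes, pellet the supernatant at 100,000 g for an hour, then resuspend and measure protein. Leave out PMSF, which inhibits many lysophospholipases.

As a starting point, use 200 µl reactions containing 100 µg protein and 5 µM lysoPC (1 nmol, about 100,000 dpm), since a large excess can disrupt membranes and may favour hydrolysis over PC formation. If you can, measure the membranes' own lysoPC by TLC and GC, add about that much, and allow for its dilution of your label when calculating nmol. The split may not depend on dose in brain, so check at 0.5, 1, 2 and 5 times your dose.

Dry the substrate under nitrogen, vortex it into 50 mM Tris-HCl, pH 7.4, and start by adding membranes. Incubate duplicates at 28 °C for 0, 5, 10, 20 and 40 minutes, with boiled and no-membrane controls. Include a pair with 25 µM oleoyl-CoA, because washed membranes may make little PC without a donor.

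Stop with 750 µl chloroform/methanol (1:2), then add 250 µl each of chloroform and 0.15 M acetic acid. Vortex, spin, collect the lower phase and re-extract with chloroform. Count some of both phases, as lysoPC can linger in the upper one. If losses are large, extract with water-saturated butanol instead.

Dry and spot the extracts beside lysoPC, PC and fatty acid standards, and develop in fresh chloroform/methanol/water (65:25:4) in the hood. LysoPC stays low, PC runs above it and fatty acid runs high. Phosphorimage, or locate the standards with iodine and scrape and count the whole lane in zones.

Express each product as a percentage of recovered label, minus its blank. For rates, use the linear period below about 15% conversion, shortening the incubation if it goes too fast.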